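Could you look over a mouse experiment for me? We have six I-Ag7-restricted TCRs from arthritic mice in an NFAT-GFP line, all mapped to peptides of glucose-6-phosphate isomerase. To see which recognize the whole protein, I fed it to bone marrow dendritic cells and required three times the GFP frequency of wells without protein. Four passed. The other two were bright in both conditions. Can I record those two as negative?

This isomerase is a glycolytic enzyme, so your dendritic cells make it and may already display its peptides. A truly autoreactive TCR could then fire in both wells and fail your ratio.

Repeat with an antibody blocking I-Ag7 and its isotype, each at 10 µg/mL, on unloaded as well as loaded cells. For unloaded cells, subtract blocked from isotype percent GFP. If the gap exceeds replicate variation and that of an irrelevant TCR, keep the receptor. Measure its loaded-minus-unloaded response on matched monocytes, which may be quieter. Blockade proves only MHC dependence, so naming the source requires knockdown.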